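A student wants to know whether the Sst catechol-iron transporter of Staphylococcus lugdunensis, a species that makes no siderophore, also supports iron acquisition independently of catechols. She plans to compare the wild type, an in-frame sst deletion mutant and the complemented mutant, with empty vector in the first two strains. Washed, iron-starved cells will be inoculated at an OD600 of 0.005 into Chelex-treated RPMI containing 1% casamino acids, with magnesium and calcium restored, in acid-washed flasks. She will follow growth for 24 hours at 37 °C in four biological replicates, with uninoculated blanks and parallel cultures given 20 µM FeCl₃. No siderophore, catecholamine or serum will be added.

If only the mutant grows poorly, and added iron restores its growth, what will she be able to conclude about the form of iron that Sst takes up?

A medium with no added iron chelator still contains several forms of iron. Traces left in RPMI and casamino acids can associate with phosphate, amino acids and small peptides, while glutathione may keep some in the ferrous state. Chelex does not remove these forms equally. It most readily takes iron that exchanges easily, so what remains may be enriched in tightly bound complexes. The cultures could therefore be living on a minor species that nobody intended to supply.

Could that species contain a catechol? The organism makes no siderophore, and omitting serum and catecholamines removes the obvious sources. However, casamino acids are an incompletely defined digest, and tyrosine in the medium can oxidize to DOPA, which is a catechol. We do not know that enough forms to matter, but iron-starved cells need so little iron that trace ligands cannot be dismissed.

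Other explanations are easier to set aside. Washing, starvation and the small inoculum make carryover unlikely to sustain much growth. Empty vectors account for plasmid burden, and the in-frame deletion and complementation argue strongly against polarity or a second mutation. Restoring magnesium and calcium covers two major losses to Chelex, and rescue by iron points to iron as the limiting nutrient.

It is tempting to read that rescue as evidence that Sst carries free ferric iron. Notice, though, that the rescued mutant has no Sst. The added iron must enter by another route, so its effect says nothing about what Sst binds. The same growth curves would be expected whether Sst carried unchelated iron, an amino acid complex or a trace catechol complex.

She will be able to conclude, with good confidence, that Sst supports growth under iron limitation without added catechols. She will not be able to identify the form of iron transported, or to claim that uptake is independent of catechols. The experiment is worth running for the narrower conclusion, while the stronger one would require short uptake assays with labelled iron and known ligands in a fully defined buffer.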